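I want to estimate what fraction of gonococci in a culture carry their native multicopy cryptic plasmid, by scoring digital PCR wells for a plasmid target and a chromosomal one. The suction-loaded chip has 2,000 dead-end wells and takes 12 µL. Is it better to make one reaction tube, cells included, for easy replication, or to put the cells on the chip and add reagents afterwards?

You are using a shared well as evidence of a shared cell. Evidence of that kind survives only if the wrapper holding the components together lasts until they are isolated. Once it fails in bulk liquid, each component is distributed independently.

Nothing but the cell envelope keeps your plasmid with its chromosome, and gonococci can lyse in PCR reagents. A single carrier bursting in the reaction tube could produce several plasmid-only wells, plus a chromosome-only well that looks like a plasmid-free cell. You would tend to underestimate carriage, and might report plasmid loss that never occurred. Putting the cells into the tube last just gives this less time to happen.

Take your second route, so that the reagents reach each cell only when its contents have nowhere else to go. Load about 250 colony-forming units in 2.5 µL of fresh Graver-Wade medium, and run culture supernatant on another chip to gauge the plasmid that was already free. Follow each sample with 8 µL of mix containing 5 µL of 2x master mix, and seal with oil immediately.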